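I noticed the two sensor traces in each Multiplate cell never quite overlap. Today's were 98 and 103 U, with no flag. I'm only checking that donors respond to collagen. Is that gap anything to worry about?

No, that gap is normal. Readings of 98 and 103 U are only about 5% apart, and their mean of about 100 U is a clear collagen response.

Each cell has two independent electrode pairs, and platelets never build up on them identically, so the traces rarely overlap exactly. The software reports the mean and flags the test if the curves differ too much in size or shape. Yours passed that check, so record the donor as responding and carry on.

I'd only repeat a test, using a fresh cell, if the analyser flags it or one trace is flat, jagged or jumps suddenly while the other rises smoothly. In that case, check that the stir bar is present and the sensor cable is firmly connected.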